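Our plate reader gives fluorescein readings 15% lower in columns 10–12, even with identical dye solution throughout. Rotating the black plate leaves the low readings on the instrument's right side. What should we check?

Check first that the plate sits level and that the carrier lines up with the optics. The low readings stay with the instrument when you rotate the plate, which rules out pipetting and the plate's own wells.

Use a fresh plate with 200 µl per well of about 100 nM fluorescein at pH 8 to 9, equilibrated to the reader's temperature. Fix the gain and work through these:

1. Inspect the carrier for debris, dried spills, a bent clip or a badly seated adapter. Clean it and reseat the plate, since a slight tilt moves one end out of focus.
2. Confirm that the software's plate definition matches your plate. Wrong well spacing produces an error that grows across the columns. If you can, run area scans in columns 2 and 11, where an off-centre profile indicates a wrong definition or a stage needing calibration.
3. Scan the focal height in those same columns. Different optimum heights indicate tilt, while a centred but weaker peak at the same height suggests an obstruction or optical fault.
4. Read columns 10 to 12 alone, or reverse the reading order. If they recover, the signal is drifting during the run. Allow 20 to 30 minutes of warm-up, and have the lamp and reference detector checked if it persists.
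5. If you use heating, repeat at room temperature with it off. Uneven heating should produce a difference that develops over several minutes.
6. Compare top and bottom reading in a clear-bottomed plate, if available. A loss in only one mode points to that light path, so inspect its accessible windows and look for anything shading the wells.

A uniform plate should usually give a CV within about 2 to 3%. If the bias remains, book a service for alignment and send the engineer the readings from both orientations.

Until then, use columns 1 to 9, and review any earlier experiments where the standards or one treatment group sat entirely on the right.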